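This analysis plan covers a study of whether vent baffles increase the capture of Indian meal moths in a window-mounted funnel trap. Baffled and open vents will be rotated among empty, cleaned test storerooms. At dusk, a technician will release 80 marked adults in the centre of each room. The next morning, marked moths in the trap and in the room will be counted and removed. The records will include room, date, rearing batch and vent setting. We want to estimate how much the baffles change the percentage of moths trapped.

Compare the percentage of released moths trapped under the two vent settings directly, using an ordinary binomial analysis. A trap's share needs more cautious handling when insects enter by themselves, since a baffle may exclude some and raise the share merely by lowering the room count. In this study, a known number starts inside each room. The vents cannot alter that number, so a higher percentage is a larger catch.

1. For each room-night, record the number trapped, T, and the number recovered from the room, R. Calculate the number unrecovered as 80 − T − R. Confirm that the room is clear before the next release.

2. Use T/80 as the primary outcome. Moths that escape or go missing remain in the denominator, because they were available to be caught.

3. Fit a logistic model to trapped versus not trapped, with vent setting as the factor of interest, allowing for room, date and rearing batch. Moths released together may behave alike, so include a random effect for each release.

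4. Report the estimated percentage trapped under each setting and the difference in percentage points, with a 95% confidence interval. Show the mean numbers recovered from the room and unrecovered alongside it.

5. If the interval lies above zero, conclude that baffles increased capture. An accompanying fall in unrecovered moths would be consistent with would-be escapees reaching the trap. If the interval spans zero, state that no improvement was demonstrated and give the range of effects still compatible with the data. If it lies below zero, report reduced capture.

No adjustment for entry is required. The conclusion will apply to moths already indoors. Reports on baffles, which concern mosquitoes, do not all agree, so anyone applying the result to working warehouses should verify it there by counting both trapped and free moths.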